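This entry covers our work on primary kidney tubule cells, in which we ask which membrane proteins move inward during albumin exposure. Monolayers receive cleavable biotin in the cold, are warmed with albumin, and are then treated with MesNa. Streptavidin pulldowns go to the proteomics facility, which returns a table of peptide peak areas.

1. Always measure uptake beside a labeled, never-warmed, stripped control, because surviving surface biotin mimics internalization. When residual and uptake are equal, about half the signal is false.
2. If the residual matters, incubate stripped, quenched, intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice. Membranes shield the internal label.
3. Wash five times before lysis, or excess streptavidin will reduce recovery.
4. Subtract the identically handled control peptide by peptide, since background differs among proteins.
5. Confirm by staining that only surface signal disappears, because outcomes vary between laboratories.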